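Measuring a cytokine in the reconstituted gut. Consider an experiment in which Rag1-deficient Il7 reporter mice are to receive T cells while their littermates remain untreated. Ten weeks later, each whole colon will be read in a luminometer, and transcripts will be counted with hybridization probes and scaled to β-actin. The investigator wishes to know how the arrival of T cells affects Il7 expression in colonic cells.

A luminometer sums output over the organ, and scaled probe counts form a ratio, just as qPCR values do. Neither measures expression per cell. After transfer into these hosts, the colon wall thins and light falls, while Il7/β-actin rises modestly. Findings vary between laboratories, so confirm the pattern locally.

Read each colon's light at a single time point, then take matching segments for RNA and histology. Include two further validated references, and discard β-actin if it alone produces a rise. Record wall thickness in six to eight areas and the Ki67-positive fraction in five to six crypts.

Loss of IL-7-producing epithelium is the likely, but unconfirmed, reason for the dimming. The mRNA rise is unsettled. T cells may consume IL-7 and release its gene from feedback repression, shorter crypts may hold a greater share of Il7-rich cells, or β-actin may shift. Hosts without the IL-7 receptor cannot decide the matter, since they lack both the signaling and the epithelial overgrowth.

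Whichever explanation holds, report the two readouts separately with epithelial size, and reserve per-cell claims for work on sorted producers.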